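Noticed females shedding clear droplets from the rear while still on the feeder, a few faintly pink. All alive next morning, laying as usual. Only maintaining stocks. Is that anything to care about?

No, that's normal, and you can carry on as you are. Assuming these are mosquitoes, you're seeing prediuresis, in which a female dumps excess water and salts while she is still feeding. It lightens her load and makes room for more of the protein-rich part of the meal.

The pink tinge is a little blood or haemoglobin passing through with the fluid. It's especially common in Anopheles, which can produce frankly red drops. With everyone alive the next morning and laying as usual, there's no reason to change the blood or the feeder.

The only practical nuisance is the mess. A sheet of paper towel or filter paper on the cage floor under the feeder catches the drops, and changing it after each feed keeps mould down. If you use human blood, discard it with your other blood waste.

I'd only look further if females started dying after meals, or egg numbers or hatch rates fell. In that case, try a fresh batch of blood and check that the feeder surface is near 37°C.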